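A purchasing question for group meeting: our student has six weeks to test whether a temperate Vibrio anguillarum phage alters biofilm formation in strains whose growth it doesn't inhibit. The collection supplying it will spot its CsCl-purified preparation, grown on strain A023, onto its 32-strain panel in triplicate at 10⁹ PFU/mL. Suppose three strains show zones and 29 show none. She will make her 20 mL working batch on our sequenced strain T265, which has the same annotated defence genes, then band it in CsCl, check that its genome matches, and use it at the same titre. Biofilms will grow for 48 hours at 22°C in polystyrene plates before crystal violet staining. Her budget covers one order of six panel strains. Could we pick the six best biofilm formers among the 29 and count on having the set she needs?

We would be choosing strains with one phage preparation and experimenting with another, so we need the 29 negatives to carry over. Both preparations are banded in CsCl and used at the same titre, which makes lysate carryover and dose unlikely sources of disagreement. The genome check should catch a host-range mutation or recombination with a resident prophage.

That leaves the fact that the collection's particles were made in A023 and hers will be made in T265. Phage DNA carries the methylation pattern of its last host, and an ordinary sequence match won't show that. A panel strain could destroy A023-grown phage by restriction, giving no zone, yet be infected by the same phage grown on T265. Do the matching defence genes rule this out? They help, but identically annotated restriction-modification systems can recognise different sequences or differ in expression. The high spotting titre helps too, since some phage usually escape restriction, but a strong barrier could still leave a lawn looking untouched. We don't know why those 29 are negative. If they lack the receptor, the change of host shouldn't matter, whereas if they restrict the phage, some of our six could be inhibited by her batch, and we couldn't reorder.

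We are also asking a lawn to predict 48 hours in liquid at 22°C. Modest inhibition could go unseen on agar and then lower the crystal violet signal, though she can check for that in the plates she is already running.

So we shouldn't count on the set yet. It may well hold, but I'm confident the proposed screen doesn't establish that. Let's have her make the T265 batch first and send an aliquot for the collection to spot in place of its own, then order the six best biofilm formers among those negatives. During the biofilm assay, we'll follow growth with and without phage.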